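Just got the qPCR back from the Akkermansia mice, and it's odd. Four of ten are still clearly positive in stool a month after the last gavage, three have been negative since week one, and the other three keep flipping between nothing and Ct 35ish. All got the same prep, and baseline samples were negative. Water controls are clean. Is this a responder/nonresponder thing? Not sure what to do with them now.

It looks like ordinary variable engraftment, and I wouldn't call them responders and nonresponders yet. You have four persistent carriers, three with nothing detectable in stool, and three at the assay's limit, where a few copies per well come and go by chance.

Check the cage map first. If the positives live together, shared microbiota and coprophagy could explain the split, and the flippers may just be eating a carrier's feces. Otherwise, low-level carriage or trace contamination is likeliest. Clean water controls don't cover extraction, so re-extract the borderline samples with blanks, run triplicates against a standard curve, and check the product. A spike-in or 1:10 dilution will reveal inhibition in the negatives. If your primers are only species-specific, confirm the strain too, since native Akkermansia can bloom from below baseline detection.

Keep all ten, without redosing, and sample weekly for another three or four weeks. Move the flippers to clean cages away from carriers, singly if permitted. Signal that disappears suggests re-exposure, while continued positives suggest carriage. Even weeks of negative stool can't exclude carriage, though, so check all ten directly at the end. Pair a final stool sample with separate proximal small intestinal, ileal, cecal and colonic contents, plus colonic mucosa.

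Report copies per gram for each mouse, with the flippers labeled as intermittently detected and the negatives as not detected in stool. Save any baseline DNA, as it's your best chance of learning whether the starting microbiota predicted engraftment.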